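MRS, a bacterial growth broth, can by itself reduce the viability of a sensitive bronchial cell line, through an unidentified ingredient. Test bacterial secretions in that broth at a dose borrowed from hardier cells, and the bacteria get the blame. Any exposure beyond a preparation's tolerance can counterfeit the effect being sought.

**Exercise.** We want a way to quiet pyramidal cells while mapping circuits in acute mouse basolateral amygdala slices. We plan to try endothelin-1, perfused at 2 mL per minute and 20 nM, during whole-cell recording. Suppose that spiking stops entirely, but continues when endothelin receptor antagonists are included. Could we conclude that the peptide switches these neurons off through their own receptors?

**Solution.** Here too the whole preparation receives a strong treatment, and general failure would look like success. The slice corresponds to the culture, and lost spikes to lost viability, although the route differs. From 1 nM upward, endothelin-1 constricts the slice's vessels, destabilizes recordings, probably through tissue movement, and abolishes spikes.

Silence therefore cannot establish neuronal receptor signaling. Nor can the antagonists, which also block vascular receptors. Broth can be tested alone, but here the active substance itself causes the trouble, so you must lower the dose. Repeat at about 200 pM, confirming that a nearby vessel keeps its width. Expect recordings lasting over 30 minutes, with firing reduced but still present.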